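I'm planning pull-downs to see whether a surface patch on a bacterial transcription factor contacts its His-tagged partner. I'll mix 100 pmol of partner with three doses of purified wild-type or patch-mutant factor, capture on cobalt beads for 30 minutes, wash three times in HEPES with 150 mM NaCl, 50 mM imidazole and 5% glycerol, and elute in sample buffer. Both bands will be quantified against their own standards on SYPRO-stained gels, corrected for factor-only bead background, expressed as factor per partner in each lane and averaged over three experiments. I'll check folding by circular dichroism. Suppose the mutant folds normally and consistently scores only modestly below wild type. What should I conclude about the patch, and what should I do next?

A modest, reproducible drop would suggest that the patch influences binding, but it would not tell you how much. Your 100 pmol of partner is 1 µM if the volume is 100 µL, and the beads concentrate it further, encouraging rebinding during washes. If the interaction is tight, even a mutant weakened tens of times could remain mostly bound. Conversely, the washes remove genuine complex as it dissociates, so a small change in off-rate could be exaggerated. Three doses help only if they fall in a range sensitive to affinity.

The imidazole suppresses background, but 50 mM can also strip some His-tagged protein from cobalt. Dividing by recovered partner corrects for that only if free and factor-bound partner are lost equally. Are they? Nothing in your design guarantees it, and the answer cannot be worked out beforehand. There is limited experimental evidence from cobalt pull-downs that a binding protein can increase retention of its tagged partner while a defective mutant does not, though the cause and frequency are uncertain. Wild type then gets the larger denominator. If the mutant recovered a quarter as much factor and half as much partner, it would score 50% instead of 25%.

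Do not call the patch minor from this ratio. Next, run the pull-downs with a partner-only lane, keeping input, beads, washes and loading constant, and plot recovered partner against dose for each factor. Compare background-subtracted factor at matched doses per fixed 100 pmol input, giving most weight to doses below saturation. If partner recovery tracks dose or variant, discard the lane ratio. A larger defect would support an important patch, without establishing affinity or direct contact.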